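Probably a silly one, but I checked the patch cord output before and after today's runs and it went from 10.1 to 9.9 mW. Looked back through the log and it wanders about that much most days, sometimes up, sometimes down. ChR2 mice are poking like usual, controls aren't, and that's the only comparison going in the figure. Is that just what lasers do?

Yes, that's normal. A change from 10.1 to 9.9 mW is 2%, well within what you'd expect from a laser coupled into a patch cord. Temperature, bends in the cord and how the tip sits on the meter can each move the reading that much, and your log shows it going both ways, so there's no sign of anything wearing out.

It has no bearing on your comparison between ChR2 mice and controls. Report the power as approximately 10 mW at the patch cord tip and carry on as you are.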